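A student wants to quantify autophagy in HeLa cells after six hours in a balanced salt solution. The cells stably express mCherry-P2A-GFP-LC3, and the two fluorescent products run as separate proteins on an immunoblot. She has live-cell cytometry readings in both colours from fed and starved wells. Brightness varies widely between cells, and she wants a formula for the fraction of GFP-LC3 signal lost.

Let E be a cell's expression level, and let g and r be the fractions of green and red signal remaining. Green is proportional to Eg and red to Er, so their ratio, normalised to fed cells, is g/r.

When mCherry is fused to LC3, lysosomal degradation can pull r down almost as far as g, hiding flux. Here, P2A leaves mCherry free in the cytosol, so r should stay near 1. The ordinary calculation therefore holds: loss = 1 − median(GFP/mCherry, starved)/median(GFP/mCherry, fed).

Evidence on reference stability is mixed, so she should also compare fed and starved red intensities.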